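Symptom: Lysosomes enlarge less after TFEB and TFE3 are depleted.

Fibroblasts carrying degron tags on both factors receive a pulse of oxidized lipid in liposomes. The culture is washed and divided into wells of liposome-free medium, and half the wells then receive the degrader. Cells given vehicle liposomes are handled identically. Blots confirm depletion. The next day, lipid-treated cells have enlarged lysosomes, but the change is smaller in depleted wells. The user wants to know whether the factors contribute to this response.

Interpretation: A weak response can mislead when cells already lack these factors while they are taking up cargo. Established knockouts may internalize less, and so appear protected from something they never received. Reports of that deficit are mixed, so check uptake directly if you move to a permanent knockout.

Here, the lipid entered a single culture and was washed away before depletion began. Both groups therefore started with the same load, and the ordinary comparison at one dose is appropriate.

Action: Measure lysosome area with shared imaging and segmentation settings. Average the cells within each condition for each independent experiment. Subtract the corresponding vehicle mean from each lipid mean, then compare those increases between depleted and undepleted cells. Report the difference with its confidence interval. Include the usual control of untagged cells given the degrader, to exclude an effect of the compound itself.

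If the smaller increase is reproducible and that control is clean, conclude that the factors contribute to enlargement after the lipid has been taken up. No dose adjustment is needed.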